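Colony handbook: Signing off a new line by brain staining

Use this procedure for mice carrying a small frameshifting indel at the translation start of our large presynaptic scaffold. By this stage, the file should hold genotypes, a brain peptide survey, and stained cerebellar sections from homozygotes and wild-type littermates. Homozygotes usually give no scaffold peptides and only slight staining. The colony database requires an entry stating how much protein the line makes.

1. Enter "possible residual protein" initially. These alleles can retain up to about one tenth, even with no peptides detected and many out-of-frame ATGs preceding the next in-frame start.
2. Obtain an independent, locus-verified deletion lacking the mRNA, since its tissue shows true background.
3. Stain all three genotypes together, because this comparison decides the entry. Overexpose normally bright regions to reveal traces.
4. Record (indel − deletion)/(wild type − deletion) using unsaturated means, entering "undetectable" if replicates cannot separate indel from deletion. Measure every line, as the one-tenth guide rests on a single gene.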